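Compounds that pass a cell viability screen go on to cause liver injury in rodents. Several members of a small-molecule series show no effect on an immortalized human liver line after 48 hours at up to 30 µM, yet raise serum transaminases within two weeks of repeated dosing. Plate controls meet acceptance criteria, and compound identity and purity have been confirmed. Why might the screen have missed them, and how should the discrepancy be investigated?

The likeliest explanation is a toxic metabolite that the line cannot make, since most immortalized liver cells have little cytochrome P450 activity. I would investigate in this order.

1. Test bioactivation in primary hepatocytes with and without 1 mM 1-aminobenzotriazole. Protection implicates P450 metabolism, and glutathione trapping in microsomes can guide redesign.
2. Check whether exposure was too low or brief. Compare unbound concentrations in medium with rodent plasma and liver levels, and dose spheroids repeatedly for 14 days.
3. Look for mitochondrial toxicity, which glycolytic lines tolerate, by comparing glucose and galactose media.
4. Assess bile salt export pump inhibition, especially if serum bile acids or bilirubin rose.

The most informative first experiment compares hepatocytes from the affected species and humans at 0.1 to 100 µM, solubility permitting, measuring ATP, LDH release and glutathione over 24 to 72 hours. Include analogues that were clean in vivo. Toxicity confined to rodent cells suggests a species difference, though it does not establish human safety.

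Review existing liver histology too, since centrilobular necrosis favours bioactivation and microvesicular steatosis suggests mitochondrial injury. If hepatocytes and spheroids remain unaffected, try Kupffer cell co-cultures and test a pharmacologically inactive analogue in vivo for target dependence. Adopt whichever assay separates the toxic compounds from the clean ones.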